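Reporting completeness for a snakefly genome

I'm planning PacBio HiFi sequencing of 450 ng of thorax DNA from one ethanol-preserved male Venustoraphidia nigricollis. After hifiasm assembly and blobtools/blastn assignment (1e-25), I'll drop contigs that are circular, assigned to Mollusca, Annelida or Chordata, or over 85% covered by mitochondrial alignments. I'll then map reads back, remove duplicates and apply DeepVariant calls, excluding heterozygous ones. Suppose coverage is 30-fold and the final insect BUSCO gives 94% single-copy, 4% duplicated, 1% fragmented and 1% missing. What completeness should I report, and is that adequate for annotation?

BUSCO responds to recognisable, near-full-length copies of conserved insect genes. Both single-copy and duplicated hits count as complete, so the question is whether anything could hide real genes or supply false ones.

Filtering could discard real snakefly contigs, because a poorly represented insect can have its best blastn hit in another phylum, and polishing could introduce frameshifts. However, BUSCO was run after both steps. Substantial damage would appear as missing or fragmented genes, and these total only 2%. Applying homozygous calls from 30-fold HiFi data should also repair more errors than it creates. Some repetitive, gene-poor sequence could be lost unnoticed, but that would matter little for gene annotation.

Foreign DNA could in principle supply genes absent from the snakefly assembly. Microbes would satisfy few insect gene models, so meaningful inflation would require another insect, such as prey, at enough depth to assemble. That is unlikely from thorax tissue dominated by the host's muscle. A poor snakefly assembly would give a visibly low score.

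The 4% duplication may include retained alternative haplotypes from a heterozygous individual. This could slightly inflate assembly size and gene counts, and half-depth coverage on those contigs would reveal it, but the genes are still present.

Report 98% complete BUSCOs, comprising 94% single-copy and 4% duplicated, with 1% fragmented and 1% missing, together with the BUSCO version, lineage dataset and number of genes searched. This measures conserved gene content rather than the fraction of all genomic bases recovered, and it is comfortably adequate for annotation.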